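A cell biologist would naturally assume that two air-exposed lung cultures given equal nanoparticle doses per area face equal exposure. Yet cell lines build surface liquid of different depths. A deeper layer dilutes the particles and lengthens their journey, possibly making the cells seem slow at transport.

A geneticist mapping Neanderthal ancestry meets something similar. Inherited segments are longer where chromosomes recombine less, and probably easier to detect, which can imitate natural selection in their favour. In both cases, an uncounted trait may move the score.

Exercise.

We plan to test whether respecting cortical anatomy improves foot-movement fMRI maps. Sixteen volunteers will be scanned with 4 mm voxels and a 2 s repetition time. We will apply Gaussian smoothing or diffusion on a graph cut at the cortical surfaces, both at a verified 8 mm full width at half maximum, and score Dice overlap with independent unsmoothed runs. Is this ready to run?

Solution. One setting is equal, but the treatment delivered need not be, and a score sensitive to that difference will credit the wrong property. Width corresponds to dose per area, and the number of voxels averaged to liquid depth or segment length. Ideally, this Gaussian averages 27 voxels, against nine within a sheet one voxel thick. If Dice penalises blurring, anatomy gets credit for weaker smoothing.

The plan therefore needs two more arms, because equal width does not mean equal averaging. Include unsmoothed data. Then smooth unit-variance white noise on each volunteer's graph, calculate N = 1/output variance in grey matter, and add a narrower Gaussian with the same median N. Credit anatomy only if the constrained method beats that Gaussian.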